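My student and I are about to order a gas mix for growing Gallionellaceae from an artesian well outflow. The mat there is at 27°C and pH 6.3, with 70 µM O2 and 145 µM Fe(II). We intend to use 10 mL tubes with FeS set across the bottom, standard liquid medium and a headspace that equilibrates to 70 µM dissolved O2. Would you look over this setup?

Hold off on the gas order. Your cells will sink as they make oxides, landing on FeS where oxygen is close to zero even under air. They need an FeS-free landing area, and that is where your field concentrations should apply.

Cast a floor of 1–2 mL of sterile medium with 0.5% agarose. Once it is firm, lean the tube to 45° and pipette in 0.5–0.8 mL of autoclaved plug mix, made from equal parts FeS suspension and medium plus 1.3% agarose. Let it harden to one side, leaving a shelf of clean floor, then add 4 mL of liquid.

Start with ordinary air, which should leave roughly your target oxygen at the shelf. A leaner gas would probably starve it. Experience with this layout comes from few sites, so track shelf O2 and Fe(II) without cells for a fortnight, varying liquid depth or plug volume as needed.

Replace the standard salts with your outflow's Na, K, Mg and Ca levels, keep the nutrients, and match pH and alkalinity. Finally, grow 10^-4 to 10^-6 mat dilutions for 14 days in the dark at 27°C and collect what lies on the shelf.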